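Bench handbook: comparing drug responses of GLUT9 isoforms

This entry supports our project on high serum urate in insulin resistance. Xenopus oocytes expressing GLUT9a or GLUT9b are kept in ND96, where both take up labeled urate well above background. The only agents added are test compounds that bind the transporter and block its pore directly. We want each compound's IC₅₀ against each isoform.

1. Keep ND96 as the assay buffer. Its K⁺ can mask stimulation through the oocyte's own insulin receptor, but direct blockers do not use that receptor, so K⁺-free medium is unnecessary.
2. Choose an uptake time within the linear range, so that counts reflect rates.
3. Apply a concentration series with constant solvent, because solvent can affect uptake.
4. Subtract counts from water-injected oocytes to isolate GLUT9 activity.
5. Normalize each isoform to its vehicle control, since expression may differ, and fit the IC₅₀.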